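A method cannot audit itself by running again.

Take vesicle fusion, measured by putting fluorescent probes in two populations of membrane bubbles. Replicates match nicely. Swap which population gets which probe, though, and a strong signal can turn weak, possibly because some of it was dye transfer.

Or take calculations that classify excited carbon rings by their magnetic behaviour. One method can give reassuring diagnostics and call a ring antiaromatic, while another calls it nonaromatic. We don't know why. Both fields find the trouble by changing the method.

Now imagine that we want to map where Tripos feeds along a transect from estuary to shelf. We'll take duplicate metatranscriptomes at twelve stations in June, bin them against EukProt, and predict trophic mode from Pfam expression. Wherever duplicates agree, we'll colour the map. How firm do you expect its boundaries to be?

They may well be less firm than they look. Our duplicates share a database, as those replicates shared a labelling scheme. Genes the reference lacks probably seem silent in both, so we could draw a feeding zone that isn't there, or overlook one.

The binning database can reverse seasonal trophic calls, so suspect it in a map too. Bin again with PhyloDB, changing nothing else, and draw two maps. In each bin, compare photosynthesis and carbon fixation with digestion across stations, remembering that catabolism only suggests feeding. Keep a predicted boundary where both maps and the pathways support it, and mark the other boundaries unresolved.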